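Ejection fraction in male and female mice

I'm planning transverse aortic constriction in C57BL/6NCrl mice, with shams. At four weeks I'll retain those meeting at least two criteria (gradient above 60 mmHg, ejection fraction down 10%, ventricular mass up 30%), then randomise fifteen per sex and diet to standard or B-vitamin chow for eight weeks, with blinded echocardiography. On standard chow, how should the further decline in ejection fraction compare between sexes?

The obvious expectation is that males will lose more ejection fraction. Under sustained pressure overload, male C57BL/6 mice tend to develop more fibrosis and dilate earlier, while females tend to stay compensated for longer. The N substrain is prone to systolic failure after constriction, so both sexes should decline while shams stay roughly stable.

What could undo that reading is unequal surgery. Males are larger at the same age, so tying the aorta around the same needle can narrow it proportionally more. For that to explain the result, though, the males entering the diet phase would have to carry a substantially heavier load than the females. Your week-four screen works against this by removing mildly affected animals of either sex, and you are measuring further decline from each mouse's own established disease. A two-of-three rule does not match the sexes exactly, but it already gives you a gradient and ejection fraction for every animal. Reporting these by sex and including them as covariates will show and account for much of any remaining imbalance.

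The same screen excludes the most resistant females, so the gap may be smaller than in unselected mice, and fifteen per group may not resolve a difference of only a few percentage points. The expected direction still holds: ejection fraction should keep falling in both sexes on standard chow, probably somewhat further in males.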